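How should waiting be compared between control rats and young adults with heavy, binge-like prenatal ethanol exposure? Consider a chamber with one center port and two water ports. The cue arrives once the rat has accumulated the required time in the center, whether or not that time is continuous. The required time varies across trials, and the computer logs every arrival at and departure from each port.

Sort pre-cue departures into E, those reaching a water port, and W, those returning without doing so. The usual score, E/N for N trials, contains no W. Yet W is what rises in exposed rats, most plainly at long holds, while E shows no clear increase. Detecting that change requires a second score, W/N.

W records movement without revealing whether impulsiveness or restlessness produced it, so “hold breaks” is the fitting name. Drop correction trials, calculate W/N and E/N for every rat, and make both main outcomes.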